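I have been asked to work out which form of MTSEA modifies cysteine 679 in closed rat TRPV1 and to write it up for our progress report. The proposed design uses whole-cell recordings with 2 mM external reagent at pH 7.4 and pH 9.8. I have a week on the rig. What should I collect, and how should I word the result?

A modification time constant need not vary inversely with reagent concentration. At this site, the reaction tracks charged MTSEA, but an alkaline shift that depletes that form at least tenfold only doubles τ. Two pH values alone could tempt me to credit the neutral form.

My priority is therefore fresh 2 versus 0.1 mM at pH 7.4, corrected for rundown. Should τ grow much less than 20-fold, I will regress it on 1/C, with C the concentration, without forcing the line through zero. A run at 0.3 mM will test the line. If it misses, I will move down to concentrations where rate scales with dose.

Next I will repeat the pair at pH 9.8, where about 5% is charged, against 93% at pH 7.4, and see which form's inverse concentration better orders the time constants.

If the expected pattern appears, I can safely write, "The weak slowing most likely reflects near saturation." Writing "Slow cysteine exposure limits the rate" would go too far, since slowly reacting bound reagent could look identical. I will book the dilution runs first.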